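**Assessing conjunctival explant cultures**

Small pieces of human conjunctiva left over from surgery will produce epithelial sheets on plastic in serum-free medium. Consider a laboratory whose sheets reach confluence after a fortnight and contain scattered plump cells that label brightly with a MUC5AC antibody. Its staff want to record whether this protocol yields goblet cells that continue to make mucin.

The customary test is a final stain, which overstates function. Labelling and even secretion can persist, possibly from old reserves, when MUC5AC message is undetectable and intact protein is almost gone.

Instead, bank freshly isolated epithelium from every donor as the benchmark, and sample outgrowths after one and two weeks. Measure the message by RT-qPCR, the MUC5AC smear from roughly 500 kDa upward by blotting, and cellular and released mucin by lectin assay, per unit of cell protein. Accept the protocol only if all are sustained. Cutoffs remain unvalidated, so derive tolerances from replicate cultures.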